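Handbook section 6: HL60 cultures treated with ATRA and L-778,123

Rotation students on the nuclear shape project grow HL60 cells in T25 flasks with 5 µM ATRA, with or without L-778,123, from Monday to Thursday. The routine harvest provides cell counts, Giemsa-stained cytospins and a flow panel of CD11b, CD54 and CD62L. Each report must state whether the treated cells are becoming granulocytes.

1. Base the verdict on mRNA. Continuous drug exposure suppresses the flow panel and nuclear segmentation even in differentiating cells, so matching negatives do not demonstrate a block.
2. Include untreated and drug-only flasks. They provide the expression baselines, and the drug alone stops growth, which makes counts uninformative about differentiation.
3. Seed both ATRA conditions twice. On Tuesday, at 24 hours, wash one set into medium containing neither agent. At this ATRA dose, one day is enough to drive differentiation.
4. On Thursday, quantify ITGAM, ITGB2 and JAML by RT-qPCR, reporting 2^(−ΔΔCt) relative to untreated cells. Validate the reference gene, because ribosomal transcripts decline during maturation.
5. Score the program as proceeding when induction clearly exceeds both baselines and mirrors ATRA alone. No threshold is established, so use independent repeats. A block requires failed induction in living cells.
6. Compare surface markers and respiratory burst in washed and unwashed cultures. Their appearance after washout supplies the functional evidence that RNA lacks.
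7. Report lobulation separately, because nuclei stay round even after a successful washout.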